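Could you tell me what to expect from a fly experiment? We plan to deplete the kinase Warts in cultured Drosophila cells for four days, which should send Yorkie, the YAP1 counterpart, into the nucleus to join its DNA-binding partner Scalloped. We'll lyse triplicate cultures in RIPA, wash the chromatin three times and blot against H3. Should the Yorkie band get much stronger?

Your readout depends on one protein hanging on to another through lysis and three washes. Treatments meant to clear away one thing often take weakly attached bystanders as well. When cyanobacterial membranes are stripped of part of their ATP synthase to speed photosynthetic reactions, for instance, they also shed their light-gathering antennae, and in dim light the benefit looks misleadingly small.

Yorkie could be your bystander. You might get faint bands in both conditions above excellent H3, and wrongly decide that Warts makes no difference. I'm extrapolating from mammalian YAP1, where some labs see heavy loss and others little, for reasons unknown.

If nuclear entry is all you need, use ordinary fractionation and confirm it by immunofluorescence. For chromatin association, or if visibly nuclear Yorkie blots as soluble, try crosslinking before lysis. Give rinsed cells 1 mM DSP in PBS for 30 minutes, then about 30 mM Tris for 15. With YAP1, this preserves association even in 6 M guanidine lysis buffer. Rinse those pellets five times, and withhold DTT until the final heating. Run samples without DSP alongside: if washout is the trouble, crosslinking should increase pelleted Yorkie while actin still disappears.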